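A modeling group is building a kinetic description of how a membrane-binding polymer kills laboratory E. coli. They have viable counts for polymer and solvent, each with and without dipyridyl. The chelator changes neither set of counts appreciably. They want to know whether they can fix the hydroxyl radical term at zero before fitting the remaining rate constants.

Start with what the counts measure. At chelator dose d, killing is

L(d) = log10(count without polymer at d / count with polymer at d).

Let P(d) be killing prevented by radical suppression, and H(d) be killing added by interaction with the polymer. As simple bookkeeping,

L(d) − L(0) = H(d) − P(d).

Unchanged killing implies only that H equals P. The chelator-only control cannot constrain H, because it contains no polymer, and otherwise harmless dipyridyl can heighten radical signal, DNA damage and death under membrane stress. Even P = 0 could simply mean that suppression failed. Cancellation is an inference, and results vary across compounds, so this polymer needs two further observations.

First, establish suppression. Measure counts and hydroxyphenyl fluorescein fluorescence with polymer and solvent at d = 0, 250 and 500 µM, using three independent cultures and unstained controls. Continued killing argues against a radical requirement when co-treated fluorescence returns to baseline.

Second, eliminate H by omitting chelator, and compare L and fluorescence with and without oxygen.

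If killing survives both interventions undiminished, a model without the term is defensible. Until then, zero is an unsupported assumption.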